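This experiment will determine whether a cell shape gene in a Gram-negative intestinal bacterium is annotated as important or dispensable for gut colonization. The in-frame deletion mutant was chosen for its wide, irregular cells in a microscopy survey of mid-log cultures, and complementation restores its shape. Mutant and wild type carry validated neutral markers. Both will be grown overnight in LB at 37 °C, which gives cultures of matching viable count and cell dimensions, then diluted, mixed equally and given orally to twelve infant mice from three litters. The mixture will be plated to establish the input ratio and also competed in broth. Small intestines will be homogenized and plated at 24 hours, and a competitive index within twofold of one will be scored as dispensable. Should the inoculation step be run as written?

The mutant was selected for its shape in mid-log growth, yet after overnight culture its dimensions match the wild type. The defect therefore appears to depend on growth phase, and the mice would receive mutant cells that are not displaying it. Other features of the inoculation raise little concern. The markers are neutral, plating measures the true input ratio, and complementation ties the shape change to the deletion. Competition within each animal also controls for much of the variation among litters.

Would the defect return soon enough to be tested? Over 24 hours the bacteria should divide many times, so a disadvantage during intestinal growth ought to register. However, stationary cells must leave lag phase and build new wall before their width changes, which probably takes a couple of hours or more. A liquid dose meets stomach acid at once and begins reaching bile in the small intestine within tens of minutes. Much of the early killing could thus be over while the mutant still looks normal and both strains have the general stress resistance of stationary phase.

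Those early exposures are plausible places for a faulty envelope to matter. If misshapen cells survived entry one tenth as well but multiplied normally afterward, a growing inoculum would give an index near 0.1, while the overnight inoculum could give one near 1. The broth competition would not expose the discrepancy, because LB presents neither challenge. The result would be valid for stationary cells, but the gene would receive a general annotation of dispensable.

There is no certainty that such an entry defect exists, but the present design could not exclude it, so the inoculation should be changed. Each litter should be divided so that six mice in total receive the overnight mixture and six receive a mid-log mixture, matched by viable count and checked microscopically for the shape defect just before dosing. The smaller groups cost some precision, and the gene should be scored as dispensable only if both fall convincingly within the twofold range.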